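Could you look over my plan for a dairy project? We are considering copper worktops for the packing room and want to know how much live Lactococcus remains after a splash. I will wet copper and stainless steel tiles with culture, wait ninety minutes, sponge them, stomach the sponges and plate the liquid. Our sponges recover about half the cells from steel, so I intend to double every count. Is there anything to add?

Add contact plates, and keep that factor of two off the copper. Sponges behave much like swabs, which roughly match contact plates on steel but can yield 100–1,000 times fewer colonies on copper. The likely explanation is that damaged cells survive a gentle transfer to gel, while wiping and stomaching finish them off. Your doubled count could make a tile with many recoverable cells look clean.

Assign equal, untouched areas of each metal to sponging or contact plating, with identical timing, medium and incubation. Plate all the liquid, filtering it if necessary.

Subtract the mean log10 sponge count from the mean log10 contact count for each metal. The copper gap minus the steel gap is the part specific to copper. Enter blank sponges at the detection limit, which makes that gap a minimum.

Since you want to know what remains alive, lead with the contact results. Give each method its own steel-minus-copper log reduction. The evidence comes from only a couple of laboratory strains, so let these tiles establish the size for Lactococcus.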